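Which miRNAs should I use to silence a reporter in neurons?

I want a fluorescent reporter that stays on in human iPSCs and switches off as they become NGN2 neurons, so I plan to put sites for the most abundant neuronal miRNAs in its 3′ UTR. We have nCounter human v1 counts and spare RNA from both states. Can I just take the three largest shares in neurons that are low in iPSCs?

Run miR-124 qPCR on that spare RNA first, whatever its count. The v1 assay can miss it even where it dominates induced neurons, so your best candidate could sit at the bottom of the table.

Include two anchors, meaning miRNAs well above background on both platforms. If miR-124 was missed, calculate anchor counts × 2^(Cq of anchor − Cq of miR-124) for each anchor in each sample. Substitute the mean, labeled as a qPCR estimate, and recalculate all shares. The conversion is approximate, so choose sites from rankings that hold with either anchor alone.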